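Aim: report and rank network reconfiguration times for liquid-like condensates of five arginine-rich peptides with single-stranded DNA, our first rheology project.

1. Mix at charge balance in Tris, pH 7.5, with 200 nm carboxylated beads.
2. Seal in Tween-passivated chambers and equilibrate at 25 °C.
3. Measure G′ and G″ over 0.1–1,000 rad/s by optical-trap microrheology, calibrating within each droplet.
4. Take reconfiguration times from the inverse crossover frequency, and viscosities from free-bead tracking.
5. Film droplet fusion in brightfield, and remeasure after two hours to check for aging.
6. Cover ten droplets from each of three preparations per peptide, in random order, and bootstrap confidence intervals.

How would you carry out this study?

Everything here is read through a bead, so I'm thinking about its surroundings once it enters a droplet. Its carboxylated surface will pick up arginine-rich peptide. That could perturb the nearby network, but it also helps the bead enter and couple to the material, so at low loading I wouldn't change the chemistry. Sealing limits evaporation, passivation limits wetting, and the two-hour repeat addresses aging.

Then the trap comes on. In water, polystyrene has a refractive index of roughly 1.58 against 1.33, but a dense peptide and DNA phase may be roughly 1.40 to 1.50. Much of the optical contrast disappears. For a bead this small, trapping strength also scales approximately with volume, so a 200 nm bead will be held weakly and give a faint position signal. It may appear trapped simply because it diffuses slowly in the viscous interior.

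Calibration within each droplet should show whether the signal is usable, though. Suppose it is, and the moduli are accurate. Which motion does their crossing describe? The bead feels both quick conformational changes of the chains and slower rearrangement of peptide–DNA contacts, whereas the inverse crossover is exact only for one Maxwell mode.

With two modes, it falls between the two times. Once the fast mode's viscosity exceeds roughly a quarter of the slow mode's, its dissipation can delay the crossing until near the fast rate, with no extra crossing to warn me. I can't assume all five peptides stay below that ratio, so I might rank chain motion in one against network rearrangement in another. Neither fusion nor bead-tracking viscosity would expose this.

I'd run the experiments as written but replace the crossover analysis with a joint two-mode fit of G′ and G″, using one mode where it fits equally well. I'd rank by the slower time, with bootstrap intervals, and check that the fitted viscosities sum to roughly the bead-tracking value.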